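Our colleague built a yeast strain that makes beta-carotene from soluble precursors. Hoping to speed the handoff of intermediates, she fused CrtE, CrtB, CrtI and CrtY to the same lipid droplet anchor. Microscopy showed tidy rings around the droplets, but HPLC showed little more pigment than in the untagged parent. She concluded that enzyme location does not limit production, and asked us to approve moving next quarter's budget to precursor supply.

The budget decision should wait, because this strain could be hiding a useful fusion. Anchored proteins appear to compete for limited droplet surface, so anchoring several can forfeit half or more of what the best one delivers alone. The rings establish location, but cannot distinguish crowding from a damaged enzyme.

She should return to the parent and anchor one enzyme per strain. CrtY and CrtI come first, because their substrates, lycopene and phytoene, strongly prefer oil. Each should be tried facing the cytosol and facing inward, since orientation can change access to substrate. CrtE comes next, facing the cytosol only, because its substrates are water-soluble. She should confirm location by microscopy and orientation by proteinase K protection.

Only fusions that help alone should then be combined. Labs report mixed results, and co-anchoring sometimes costs nothing, so she needs to grow each combination beside the best single fusion and the parent. If no correctly localized single fusion helps, the case for moving the money becomes much stronger.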